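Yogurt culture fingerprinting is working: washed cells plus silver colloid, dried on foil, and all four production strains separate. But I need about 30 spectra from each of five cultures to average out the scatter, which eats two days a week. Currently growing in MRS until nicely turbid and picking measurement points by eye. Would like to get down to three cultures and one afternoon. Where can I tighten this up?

Start by replacing "nicely turbid" with a fixed harvest, since growth phase changes the fingerprint. Try a 1% inoculum for 16 hours at a fixed temperature, wash three times to remove MRS, adjust to OD600 1 and add silver after the same delay every time.

Next, stop choosing points by eye. Dry three 2 µL spots per culture on foil taped flat to a slide, and take a fixed pattern of five points on each, using a 20× objective to average over more cells.

Before cutting back, subsample your existing data to three cultures and 15 spectra, testing on held-out cultures. If the strains still separate, you can switch now. Otherwise, scatter between cultures calls for tighter timing, while scatter within spots calls for better mixing or measuring in liquid.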